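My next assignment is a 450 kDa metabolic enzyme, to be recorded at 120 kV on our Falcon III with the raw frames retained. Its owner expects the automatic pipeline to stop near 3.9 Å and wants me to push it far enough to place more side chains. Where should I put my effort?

I should go back to the counting, because further refinement cannot restore what centroids discard. At this voltage they lose detail mainly when an electron lights five or more pixels. I'll rebuild the movies so that each such electron is split equally among its pixels, totalling one count, while smaller events stay at their centroids. Keeping the pipeline's alignments is tempting, but would buy only a tenth of an ångström or so at best. Redoing everything might buy half an ångström on a complex this size. I'll recount, then restart at motion correction.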